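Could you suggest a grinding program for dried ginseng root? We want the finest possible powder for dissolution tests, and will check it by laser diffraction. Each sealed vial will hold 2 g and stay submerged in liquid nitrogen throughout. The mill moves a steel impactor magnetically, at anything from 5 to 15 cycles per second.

Most people would worry about cooking the root, but continuous immersion takes care of bulk heating.

I would look at your freedom to turn the drive right up. Processes often give their best well short of full force, since force can also disrupt the productive step. In yeast, two strong nicks flanking a repeated gene can add fewer copies than a strong and a weaker nick, possibly because simultaneous breaks hinder repair. Your equivalent would be choosing 15, getting needlessly large particles, and underestimating how quickly milled ginseng can dissolve.

In this type of mill, dropping from 15 to 10 per second can halve the particle size of dried root, whereas adding cycles at 15 gains nothing. The evidence is narrow and the explanation untested. Begin at 10, with five minutes of precooling and four 3-minute cycles separated by one-minute rests. Repeat with fresh loads at 8, 12 and 15, and rank them by surface-weighted mean diameter. Confirm the winner against its neighbours, and leave grinding time until last.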